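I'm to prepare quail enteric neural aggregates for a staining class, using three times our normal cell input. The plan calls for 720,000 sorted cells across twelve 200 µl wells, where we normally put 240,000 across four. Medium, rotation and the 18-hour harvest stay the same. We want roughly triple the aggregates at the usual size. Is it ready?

I'm assuming that output scales with input, which isn't always safe for self-assembling clusters. Crowding may start extra clusters that compete for material and finish small. With these cells, tripling our usual concentration would reduce diameter and should more than triple the count.

But that requires more cells in a given volume. Both plans put 60,000 cells in each 200 µl well, or 0.3 million/ml, and cells in one well can't be affected by how many other wells I fill. I'm just repeating the same culture more times.

The plan is ready. I'll set up the twelve wells normally and order staining supplies for three times the usual yield.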